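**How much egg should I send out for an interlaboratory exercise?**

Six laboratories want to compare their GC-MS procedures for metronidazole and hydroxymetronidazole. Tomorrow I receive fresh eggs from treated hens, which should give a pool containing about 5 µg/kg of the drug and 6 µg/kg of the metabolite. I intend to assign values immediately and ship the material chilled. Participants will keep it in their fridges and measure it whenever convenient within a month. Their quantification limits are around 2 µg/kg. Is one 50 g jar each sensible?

**Best answer**

Freeze the pool at −20 °C tomorrow, as soon as you have homogenised it and taken your initial assay portion. Replace the jar with single-use tubes, enough for each laboratory's replicates plus spares. Ship them frozen and require frozen storage until extraction.

Both analytes last a month in the freezer, but they disappear from refrigerated egg whichever instrument eventually measures them. Someone who waits a month would have roughly 5 × 0.40 = 2 µg/kg of drug and 6 × 0.25 = 1.5 µg/kg of metabolite left to find. A competent laboratory could therefore fail your exercise simply by running it late, while its freshly spiked controls looked perfect.

Anyone restricted to a fridge needs a method validated comfortably below those levels, with matrix-matched calibration extending above 6 µg/kg. Even then, you could not fairly score them against the initial values.

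Data on these loss rates are sparse, so treat the arithmetic as planning only. Test retained tubes in replicate early in the round and at its close, using fresh standards, and have everyone report storage duration and temperature.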